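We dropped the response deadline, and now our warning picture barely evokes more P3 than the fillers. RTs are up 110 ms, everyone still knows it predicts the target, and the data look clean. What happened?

Most likely, people have stopped using the warning. Its extra P3 tends to come from trials on which they prepare, and without a deadline they can simply wait for the target. That would explain both the smaller P3 and the 110 ms slowing, even though they still know the pairing.

That link doesn't hold in every task, so run three checks in your existing data:

- Look at the CNV at Cz over the last 200 ms before the target, and the RT advantage for warned over unwarned targets if you have both. If these shrank, people are preparing less.
- In the deadline data, compare warnings before each person's fastest and slowest thirds of responses. If targets also follow fillers, compare warnings and fillers matched on target RT. A P3 advantage on fast trials, with little difference after matching, points to cue use.
- If preparation is intact, plot warnings and fillers separately. A later, broader warning P3 suggests looser timing and calls for mean amplitude over a wider window. A larger filler P3 suggests that attention is spread more evenly.

To get the effect back, restore the deadline, or set one near each person's 80th percentile of speeded practice RTs, with "too slow" feedback. If the deadline had to go, give points for fast correct responses instead. Either way, omit the target on about 10% of warning trials to discourage guessing.

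Before a full rerun, alternate speeded and relaxed blocks in a few people, counterbalancing the order. A P3 difference that returns promptly with time pressure would be good evidence that only their strategy changed.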